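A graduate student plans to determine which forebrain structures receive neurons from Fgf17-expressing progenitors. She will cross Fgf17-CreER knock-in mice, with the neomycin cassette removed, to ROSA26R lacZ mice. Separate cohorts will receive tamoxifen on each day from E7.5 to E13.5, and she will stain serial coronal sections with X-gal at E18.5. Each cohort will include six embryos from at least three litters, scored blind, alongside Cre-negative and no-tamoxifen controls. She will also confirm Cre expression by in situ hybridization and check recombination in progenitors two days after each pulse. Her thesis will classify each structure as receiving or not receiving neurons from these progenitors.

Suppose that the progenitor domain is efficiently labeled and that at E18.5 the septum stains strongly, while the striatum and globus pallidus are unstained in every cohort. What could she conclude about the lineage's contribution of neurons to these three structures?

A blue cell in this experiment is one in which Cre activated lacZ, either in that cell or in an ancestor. But must every descendant turn blue? The recombination is inherited, whereas staining also requires the cell to keep making enough enzyme after it differentiates. Her daily pulses and progenitor checks address timing and recombination, and her negative controls address false staining. None shows that the reporter works in striatal or pallidal neurons at E18.5, and the septum cannot vouch for other neuronal types. ROSA26R is broadly active, but laboratories differ on how completely it labels neurons, so this is a risk to check. If some neurons express it weakly, every cohort would share the same blind spot.

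With clean controls, she can conclude that the lineage supplies cells to the septum, probably including neurons, which a neuronal co-stain would confirm. For the striatum and globus pallidus, she can say only that no contribution was detected with this driver, timing and reporter. Before classifying them as receiving none, she should repeat matched pulses with a Cre-dependent neuronal reporter at the Tau locus and compare at E18.5. Label appearing only with that reporter would point to a ROSA26R false negative.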